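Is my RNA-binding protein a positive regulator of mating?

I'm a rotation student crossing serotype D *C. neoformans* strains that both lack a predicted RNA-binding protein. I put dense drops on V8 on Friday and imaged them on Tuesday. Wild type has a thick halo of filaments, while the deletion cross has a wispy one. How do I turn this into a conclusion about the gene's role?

A cross that has lost a repressor can filament as early as 8 hours in, then display a wispier halo than wild type. Tuesday's images therefore fit either role.

Repeat with diluted mixtures of equal density, tilted across thin V8 on slides. Look around hour 8, before wild type gets going, and again at 18 and 44. Tally filaments per cell among the separated interior cells. A mutant head start plus higher tallies points to repression, and a delay plus lower tallies favors positive regulation.

Experience elsewhere is mixed, so check for the opposite phenotype with overexpression.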